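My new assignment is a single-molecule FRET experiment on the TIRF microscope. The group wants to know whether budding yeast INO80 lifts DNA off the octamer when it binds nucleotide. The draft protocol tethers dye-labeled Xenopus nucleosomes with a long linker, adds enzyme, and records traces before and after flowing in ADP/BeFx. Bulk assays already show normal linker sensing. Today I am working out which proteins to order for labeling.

An unchanged FRET signal would tell me little with this protocol. Xenopus histones probably hold yeast INO80 in a ground state, whatever instrument is watching, and linker sensing looks normal regardless.

My order will therefore be yeast H2A, yeast H2B and yeast H3, with frog H4 as the one safe substitution. After labeling, I will run cold, single-turnover sliding reactions beside the all-frog version on the same DNA, expecting the yeast set to be tens of times faster. Then I will record traces with and without analog on the yeast set.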